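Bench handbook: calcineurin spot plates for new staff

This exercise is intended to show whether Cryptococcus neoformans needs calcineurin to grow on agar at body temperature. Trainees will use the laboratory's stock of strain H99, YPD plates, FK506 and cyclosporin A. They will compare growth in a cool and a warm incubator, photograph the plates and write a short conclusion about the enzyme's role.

Inhibitor plates need backing from deletion mutants when a strain tolerates the drugs, because weak responses have been found to understate dependence in a tolerant C. gattii strain. H99 is sensitive, and drugs and deletion are already known to agree in it on agar at 37°C. The ordinary test is therefore sufficient.

1. Prepare YPD with vehicle, with 1 µg/mL FK506 and with 100 µg/mL cyclosporin A. The vehicle plate shows how the cells grow without inhibition.
2. Spot the same fivefold dilution series on every plate, so that differences cannot be blamed on the inoculum.
3. Incubate one set at 24°C and one at 37°C for 48 hours. The cool set distinguishes general toxicity from a defect that depends on temperature.
4. Compare each drug plate with its vehicle plate. Expect both drugs to suppress growth strongly at 37°C and to have little effect at 24°C.
5. On seeing that pattern, conclude that H99 needs calcineurin for growth on agar at 37°C, and complete the exercise without making mutants.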